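Dear colleague,

Whatever we switch off tends to stay slightly on, and a sensitive response may need no more than that.

In stationary cultures of the microbe Haloferax, a supposedly silent gene for a self-assembling fluorescent protein can put spots in as many cells as deliberate induction does. The spots are much dimmer, probably because very little protein makes one.

Similarly, the antibacterial protein colicin N needs a surface sugar to drain potassium from E. coli. Cutting off the sugar's supply barely reduces the leak, possibly because enough receptor survives, whereas preventing its attachment stops the drain. In both cases, a presumed zero gives a convincing positive. Now consider your project.

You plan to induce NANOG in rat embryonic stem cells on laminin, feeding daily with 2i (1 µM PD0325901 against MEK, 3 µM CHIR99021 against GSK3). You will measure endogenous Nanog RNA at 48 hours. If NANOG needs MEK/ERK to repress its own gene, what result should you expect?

Your prediction also rests on an unmeasured zero, and a slow response has time to use any remainder. Leftover ERK, like leftover receptor, could give you repression and a false verdict of independence.

In mouse cells, CHIR can bring phosphorylated ERK back from about eight hours after feeding. Autorepression then persists in 2i, although PD alone in serum/LIF abolishes it. Even mouse results vary among laboratories, so for rat this is only a suspicion.

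Blot phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours after each feed, with and without CHIR. Make 1 µM PD alone your main test, provided that your cells stay undifferentiated. If they need CHIR, raise PD until suppression lasts, and then measure repression.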